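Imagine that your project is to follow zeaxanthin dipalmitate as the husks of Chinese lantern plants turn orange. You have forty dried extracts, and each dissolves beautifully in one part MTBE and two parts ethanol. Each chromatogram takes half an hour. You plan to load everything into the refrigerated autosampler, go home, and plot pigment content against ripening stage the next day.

Before you leave, turn that tray up to 20 °C. A solution that is clear on your bench may not stay dissolved in the cold, even with MTBE present. At 10 °C, this ester's signal can drop by something like a tenth each hour, enough to swamp your biology. Crystallization is the likely cause, although it is unproven and the rate will vary. What about oxidation? Handle that chemically, by extracting with 0.1–0.2% butylated hydroxytoluene. Then schedule hourly injections of your most concentrated sample, and trust your ripening curve only if its area stays level.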